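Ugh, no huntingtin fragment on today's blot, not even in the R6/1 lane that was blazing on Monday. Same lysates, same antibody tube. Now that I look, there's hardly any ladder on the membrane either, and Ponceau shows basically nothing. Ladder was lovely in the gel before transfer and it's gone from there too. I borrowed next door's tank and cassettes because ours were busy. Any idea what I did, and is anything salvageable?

You most likely transferred backwards. The ladder left the gel, so current flowed, but the blank Ponceau says the protein didn't end up on the membrane. That's easily done with borrowed cassettes, which may load the opposite way to yours. Nothing here implicates your lysates or antibody.

If you still have the filter papers, look for ladder on them:

1. Color on the paper behind the gel, away from the membrane, confirms reversal. The membrane must sit between the gel and the positive electrode, so check the stack order, cassette orientation and leads at the power supply.
2. Color on the paper beyond the membrane means the protein passed through or never bound. If you use PVDF, missed activation is the main suspect. Wet it in methanol for 30 seconds, equilibrate in transfer buffer and keep it wet. Otherwise, check whether their supply was set for a much longer or harder run, and whether the buffer contained methanol.

Clean papers don't exclude either, since the ladder can carry on into the buffer.

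Today's blot is almost certainly lost, and reprobing won't help. You can Coomassie the gel if you kept it, but expect mostly large leftovers. Rerunning the lysates is the real rescue.

Use your own tank and Monday's settings if you can. If you borrow again, have its owner check the assembly, which from the negative side goes sponge, paper, gel, membrane, paper, sponge. For a standard mini tank, 100 V for 60 minutes in cold Tris-glycine with 20% methanol is a reasonable start. If lysate is scarce, first transfer just ladder with a membrane on each side of the gel, which shows you the direction.

Next time, lift a corner of the membrane after ten minutes with the power off. If the ladder is appearing on the paper behind the gel instead, you may still save the run by turning the cassette around.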